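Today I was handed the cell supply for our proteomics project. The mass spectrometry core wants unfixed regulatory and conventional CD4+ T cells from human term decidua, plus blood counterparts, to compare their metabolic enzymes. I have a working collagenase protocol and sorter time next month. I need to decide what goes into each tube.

I can use CD25/CD127 for the blood, but some decidual Tregs carry CD127 and I would lose them. I'll take those as CD25-high CD26-low instead, leaving CD127 ungated.

What about the comparator? If I pick only resting cells, enzymes induced by activation could masquerade as Treg features. PD-1-high FOXP3-negative cells are probably conventional effectors, so I'll include the whole CD25-low/intermediate range, stopping short of the Tregs.

Reports are few and don't all agree. I'll stain spare cells from several donors for FOXP3 and Helios, and compare each gate's purity and recovery first.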